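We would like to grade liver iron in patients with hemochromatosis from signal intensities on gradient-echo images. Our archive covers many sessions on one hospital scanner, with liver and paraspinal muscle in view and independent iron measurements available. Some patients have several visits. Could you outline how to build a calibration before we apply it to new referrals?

Test whether dividing by muscle helps before building it into your grades. It cancels arbitrary scaling, but it can also cost precision. In minipig spin-echo imaging on at least one 1.5 T scanner, it worsens the biopsy fit at TE 12 ms, TR 300–1000 ms and iron up to 34 mg/g dry tissue. For patients and gradient echo, that is only a reason to compare, and either measure could win.

1. Select scans with matching sequence settings that cover your clinical iron range.
2. Measure 10 × 10 mm areas of uniform liver and paraspinal muscle on a single slice, free of vessels and artifacts.
3. Fit ln(iron) against mean liver signal, and separately against liver/muscle.
4. Exclude all visits from one patient, refit both models and predict those visits. Repeat for everyone and compare errors.
5. Look for between-session shifts common to both tissues.

Adopt liver signal alone, with phantom monitoring and unchanged coil and gain, if it predicts better and scaling is steady. Otherwise, grade your patients with the ratio.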